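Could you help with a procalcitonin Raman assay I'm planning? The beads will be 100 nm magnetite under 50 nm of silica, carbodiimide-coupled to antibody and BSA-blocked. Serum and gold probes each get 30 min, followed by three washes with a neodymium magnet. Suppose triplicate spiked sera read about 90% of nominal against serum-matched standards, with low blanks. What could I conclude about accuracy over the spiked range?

You could conclude that the assay has acceptable accuracy over the spiked range in that serum matrix, reading about 10% low. That is within the usual 80–120% recovery limits for immunoassays, provided it holds at each level and the triplicates agree.

The serum-matched standards account for shared matrix effects, and the low blanks show that nonspecific probe binding adds little signal.

The thick silica shell might make you wonder about losing beads during washes, since magnetite makes up only about an eighth of each particle's volume. However, the shell leaves the core's magnetic moment essentially unchanged. Doubling the diameter roughly doubles the drag, so collection takes about twice as long as for bare cores, which is manageable with a neodymium magnet and small volumes. Standards and samples also go through identical washes, so any consistent loss cancels, while erratic loss would show up as scattered triplicates.

Report the mean recovery and coefficient of variation at each concentration, and state the lowest and highest spikes as the range tested.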